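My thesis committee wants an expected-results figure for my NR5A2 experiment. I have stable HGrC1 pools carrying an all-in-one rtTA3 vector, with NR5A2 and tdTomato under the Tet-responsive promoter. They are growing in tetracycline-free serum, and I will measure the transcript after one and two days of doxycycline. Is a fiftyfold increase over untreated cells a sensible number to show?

Predicting from the vector would make fiftyfold reasonable, but it overlooks how your host was engineered. HGrC1 expresses tTA from its Tet-Off immortalization, and tTA activates your promoter without doxycycline, including in your serum. Adding drug merely substitutes rtTA3. Show high expression throughout, with a ratio near one labeled as a prediction. Test it using 2^(untreated ΔCt − treated ΔCt), where ΔCt is transgene Ct minus reference Ct. Abundant transcript and bright tdTomato before dosing would show that the promoter was already running.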